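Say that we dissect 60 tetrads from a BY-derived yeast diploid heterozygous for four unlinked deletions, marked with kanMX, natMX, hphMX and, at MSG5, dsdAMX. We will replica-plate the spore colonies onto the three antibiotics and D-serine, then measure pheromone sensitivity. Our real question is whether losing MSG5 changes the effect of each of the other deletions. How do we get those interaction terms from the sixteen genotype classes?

An interaction is the MSG5 effect with a second deletion present minus its effect with that deletion absent. Each effect compares two groups defined by D-serine growth.

Suppose the alleles are balanced and calls flip randomly in either direction with probability e. Groups with true means A and B then average (1 − e)A + eB and (1 − e)B + eA. Their difference is (1 − 2e)(A − B), so the interaction shrinks by the same factor.

Expect e to be higher for dsdAMX than for the drug markers, about 0.1 or more on the limited evidence of one cross. You would lose a fifth or more of each interaction.

The fraction scored positive remains ½(1 − e) + ½e = ½, so overall segregation reveals nothing. Opposite errors within a tetrad even preserve 2:2, and the parents represent only two of sixteen classes.

To assess e, test both alleles by PCR in 20 positive and 20 negative spores of varied genotypes, plus the parents. No mismatches means e is below about 3/40 at 95% confidence, and you should test more if that is too loose. If any mismatch is confirmed, review the medium, type every spore and calculate the interactions from the corrected classes.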